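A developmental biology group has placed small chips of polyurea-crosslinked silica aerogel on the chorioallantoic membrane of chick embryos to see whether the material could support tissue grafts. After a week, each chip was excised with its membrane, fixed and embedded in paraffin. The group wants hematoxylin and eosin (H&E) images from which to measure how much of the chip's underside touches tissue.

Start from the quantity required: contact fraction = length of underside touching tissue ÷ total underside length. Both lengths require the chip to appear in the image.

To appear there, it must survive processing, cut into a slice and stay on the glass. This aerogel tolerates paraffin processing and cuts at 5 µm, satisfying the first two conditions. On poly-L-lysine, silane or Superfrost slides, however, it readily comes off early in staining. The image then shows membrane beside empty space, and neither length can be trusted.

It follows that the slide coating decides whether the measurement is possible. Mount the sections on egg albumin-coated glass, which can hold the aerogel through H&E and coverslipping.

The same chain of events supplies a check, which is needed because evidence for albumin is limited. Examine a trial section and an unimplanted chip section before dewaxing and after coverslipping. Absence at the first look points to cutting or transfer, while disappearance between looks means adhesion failed. Calculate the fraction only where chip and interface remain intact.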